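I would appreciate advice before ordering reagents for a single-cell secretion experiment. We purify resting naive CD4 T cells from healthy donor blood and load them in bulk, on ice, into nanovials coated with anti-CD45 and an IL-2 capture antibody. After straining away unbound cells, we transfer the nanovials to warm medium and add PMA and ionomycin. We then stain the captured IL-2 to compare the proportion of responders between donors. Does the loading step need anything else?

Go ahead with ordinary cold loading, without extra reagents. A soluble blocking antibody is useful when cells arrive already secreting, as plasma cells do, because their product spreads through the shared liquid and marks other cells' nanovials even on ice. Your T cells are resting and receive their stimulus only after loading and straining, so there is essentially no IL-2 to intercept at that stage. Include your usual unstimulated sample to set the gate, and choose the collection period from a time course, expecting hours for this response.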